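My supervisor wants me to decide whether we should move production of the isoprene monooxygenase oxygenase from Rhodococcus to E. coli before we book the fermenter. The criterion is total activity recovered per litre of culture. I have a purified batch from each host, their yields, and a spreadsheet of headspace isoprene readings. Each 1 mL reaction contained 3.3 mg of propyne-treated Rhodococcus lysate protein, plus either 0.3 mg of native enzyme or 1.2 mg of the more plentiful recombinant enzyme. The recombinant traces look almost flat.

Multiplying these rates out would rule against E. coli, but the doses make that unsafe. The native enzyme went in at about 0.09 mg per mg of lysate protein and the recombinant at about 0.36. Both depend on the lysate for their partners, and as little as 0.25 can hide real activity, probably because spare oxygenase ties up coupling protein. Dividing by mass cannot correct a rate that falls as enzyme is added. I need new measurements before choosing.

First, I will measure protein in a single lysate batch and hold it at 3.3 mg per reaction. One tenth of that is 0.33 mg, so both preparations get doses of about 0.08, 0.17, 0.33 and 0.66 mg. The one-tenth figure is thinly supported, and these curves will show where each batch actually peaks.

Next, I will give the lysate 15 minutes with 1% propyne in the headspace, 5 mM NADH and 5 mM DTT at pH 7, and exchange the gas before dosing. Alongside go buffer, inhibited lysate and mock-treated lysate. I will also spike mock-treated lysate with 0.66 mg of each preparation to see whether either slows it.

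Then I will introduce roughly 200 ppmv isoprene, bring the vials to 30 °C, start with NADH and take readings every 3 minutes up to 15 minutes.

From the proportional part of each curve, I will calculate (rate with enzyme − inhibited rate) / mg added. Multiplying by purified milligrams per litre gives the comparison my supervisor needs, valid for this lysate's partner supply.

If the recombinant batch still does nothing, I will dose lower or add equimolar purified ferredoxin and coupling protein, retaining the lysate's reductase because a substitute might not sustain turnover. Finally, I will check for the γ subunit and two irons per αβγ unit. Only then would I advise against changing hosts.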